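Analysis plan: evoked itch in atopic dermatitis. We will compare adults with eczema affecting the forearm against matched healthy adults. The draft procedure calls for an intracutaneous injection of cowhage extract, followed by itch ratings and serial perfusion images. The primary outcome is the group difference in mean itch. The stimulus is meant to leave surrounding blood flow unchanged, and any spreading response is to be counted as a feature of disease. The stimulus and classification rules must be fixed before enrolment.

Replace the cowhage injection with β-alanine or BAM8-22, and pilot it in a few patients. Even in healthy forearms, injected cowhage flares over about ten times the roughly 1 cm² affected by spicules, so spread alone could not be attributed to eczema.

We will start with 50 µL of BAM8-22 at 0.04 mg/mL in sterile synthetic interstitial fluid, pH 7.4. This causes mild itch in most healthy adults without widespread flare. We expect a local response in patients too, but diseased skin may behave differently.

Each participant will also receive vehicle, to measure the injection response, and histamine, to verify flare detection. Scans will be taken at baseline, 1.5 and 3.5 minutes. Itch and pain will be scored separately for 6 minutes.

Raised perfusion beyond about 1 cm² will prompt inspection for widespread flare, allowing for slightly larger local erythema. Only trials with reported itch and a local response will be labelled itch without flare, although all valid ratings will enter the primary comparison. Full enrolment will begin only if the pilot shows local responses in patients.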